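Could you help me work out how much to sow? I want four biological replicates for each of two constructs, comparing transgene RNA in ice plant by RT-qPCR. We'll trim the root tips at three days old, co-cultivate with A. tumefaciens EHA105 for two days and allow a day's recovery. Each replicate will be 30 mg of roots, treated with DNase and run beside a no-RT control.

Carryover of bacterial plasmid is the usual concern, but your DNase step and no-RT controls cover that. Before counting seeds, though, notice that your calculation assumes that the part you injure is the part that responds. When a treatment acts at a distance, sampling beside it misses the effect, and replication only repeats the miss.

With EHA105, trimming makes more seedlings express, for reasons that aren't settled, but reporter staining appears mainly in cotyledons and is undetectable in roots. Sensitive PCR might find a trace in your eight root pools, but you could easily end up ranking two constructs on background.

Base the sowing on cotyledons. Weigh some spare pairs at harvest age and divide 30 mg by the mass of one pair. If a pair weighed 1 mg, you would need 30 seedlings per pool and 240 altogether, plus extras for failed germination and for a parallel intron-GUS stain to confirm the organ. Expect about three quarters of each pool to contribute expressing cotyledons, though the fraction of expressing cells may be much lower. After the recovery day, snip off the cotyledons alone, blot them and freeze each pool at once.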